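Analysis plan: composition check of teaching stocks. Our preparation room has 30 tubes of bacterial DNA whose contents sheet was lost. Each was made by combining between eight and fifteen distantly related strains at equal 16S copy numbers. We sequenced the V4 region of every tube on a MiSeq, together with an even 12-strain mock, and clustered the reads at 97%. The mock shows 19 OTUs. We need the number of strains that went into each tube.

We will raise a per-sample abundance cutoff until the mock shows 12 OTUs, confirm that these match its references, and apply that cutoff to every tube. Tuning a filter this way can over-filter natural communities, because their many rare members fall below a threshold that abundant mock strains easily clear. These tubes, however, were mixed evenly from at most fifteen strains, so each member should supply several percent of the reads. There are no rare members to protect, and the mock represents the samples well. Retained OTUs will be reported as strain counts.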